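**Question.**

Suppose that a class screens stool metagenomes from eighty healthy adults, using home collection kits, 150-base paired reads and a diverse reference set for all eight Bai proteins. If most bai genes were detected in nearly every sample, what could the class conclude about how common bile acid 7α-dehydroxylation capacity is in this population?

**Model answer.** A marker found almost everywhere raises the question of whether it marks something besides its target, since shared markers inflate counts. At zebrafish tail wounds, for example, a label meant for macrophages also lights up other immune cells.

For that to make a rare capacity look common, true carriers must be missing from many samples. Short bowel syndrome meets this condition. There, baiA, baiB, baiCD, baiF and baiH can all be found despite negligible secondary bile acids, probably through related enzymes, so calls must rest on baiE sought with diverse references.

These donors, however, are healthy adults, most of whom are known to carry the pathway and excrete secondary bile acids. Widespread detection is the expected result. The class can take the usual reading and report that the capacity is common in this population, with no further test needed for that conclusion.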